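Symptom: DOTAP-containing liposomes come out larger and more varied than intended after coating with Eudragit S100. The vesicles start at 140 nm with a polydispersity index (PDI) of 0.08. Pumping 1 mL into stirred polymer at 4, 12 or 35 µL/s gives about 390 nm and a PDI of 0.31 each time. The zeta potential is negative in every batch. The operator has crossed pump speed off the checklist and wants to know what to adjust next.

Put pump speed back on the checklist, because all three settings may cause similar aggregation. The first vesicles probably turn negative as they are coated, then capture positive ones added later. Deliver the whole milliliter into excess polymer at 1000 rpm, both in four seconds and as one quick injection. Compare replicates with a slow control, and keep the rate that reproducibly gives the lowest size and PDI. Dismiss rate only if even the injection brings no improvement. If clumping remains, try lower and higher polymer concentrations, since too little causes aggregation but more can also hurt.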